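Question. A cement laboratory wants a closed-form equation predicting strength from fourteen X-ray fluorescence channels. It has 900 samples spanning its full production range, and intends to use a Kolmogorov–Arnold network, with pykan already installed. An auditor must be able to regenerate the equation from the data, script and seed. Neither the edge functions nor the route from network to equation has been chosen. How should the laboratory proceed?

Model answer. Extrapolation, the standard objection to empirical equations, is a minor concern because the samples span production.

The demanding requirement is that the final expression must come out the same twice. Any stage that replaces a fitted curve with the best entry from a menu puts this at risk. Differences in the last digits can reorder close entries, and later fitting builds on whichever came first. Seeding does not control those digits.

Pykan's usual route has such a stage, since it trains B-splines and then substitutes an elementary function on each edge. On spectral data, identical runs can yield sound or useless equations, probably for this reason. The evidence is narrow, so the same behaviour is only suspected for cement, but an auditor who obtained a different equation might wrongly conclude that the original had been misreported.

Since neither a seed nor a matching network score guarantees the conversion, the laboratory should avoid converting. It should train with Chebyshev, power or Gaussian radial edges, so that the network is already a formula, though possibly a longer one. It should choose the basis by cross-validation, set the seed before initialising weights, and scale inputs to [−1, 1] from training ranges, clipping and flagging values outside. A rerun in a fresh process should then return the same coefficients. If splines are tried as well, they need about ten seeds, with six repeats of at least three, and every equation saved and scored against its network's validation predictions.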